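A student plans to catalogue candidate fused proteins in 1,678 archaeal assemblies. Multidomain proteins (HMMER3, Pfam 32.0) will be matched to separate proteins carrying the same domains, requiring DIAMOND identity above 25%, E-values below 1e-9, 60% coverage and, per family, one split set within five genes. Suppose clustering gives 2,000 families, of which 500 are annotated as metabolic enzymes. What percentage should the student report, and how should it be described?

Let's start with what this method needs from a genome. Matching a composite protein to separate partners grew up on complete genomes of cultured organisms, largely bacteria. It assumes that domains are recognisable, that partners often sit together, and that gene boundaries are right. Archaea have compact genomes, operons and very few introns in protein-coding genes, so the neighbourhood rule transfers well.

Could we lose fusions through divergence or gaps in Pfam? We will certainly lose some, since archaeal proteins are less well represented. But we compare archaea with archaea, 25% identity is permissive, and 1,678 assemblies give us many chances to find a match. Losses probably favour retaining well-studied enzymes, which would matter if we claimed a figure for all archaeal fusions. They don't alter the composition of the catalogue we actually recovered.

Gene boundaries deserve a closer look, because many archaeal assemblies come from metagenomes. A frameshift error can turn one gene into two neighbours, and we require only one split set per family. Some entries will probably arise this way. To move the percentage much, however, they must be both numerous and functionally skewed. As a rough illustration, removing 200 false families, of which 40% were enzymes, would leave 420 of 1,800, or about 23%. We should flag families supported by a single split and check them before treating them as real events, but they can be listed as candidates.

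So we report 500 out of 2,000, or 25%, worded as "25% of the candidate fusion/fission families identified under these criteria were annotated as metabolic enzymes." We say fusion/fission because matching alone doesn't tell us which form came first. The figure counts families, the other 75% may include unannotated enzymes, and any claim of enrichment would need a comparable background set.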